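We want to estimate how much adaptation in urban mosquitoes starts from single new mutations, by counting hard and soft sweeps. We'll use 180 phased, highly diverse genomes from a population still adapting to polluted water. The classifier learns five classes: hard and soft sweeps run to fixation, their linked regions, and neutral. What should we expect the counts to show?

You are totalling events at several stages with an instrument that knows only the last stage. When recognition depends on a feature that some forms lack, totals run low. An antiserum to a protein's tail, for instance, can miss the same protein with a tag on that end, so that it seems to have vanished.

Here the sweeps still under way may drop out, making adaptation look rarer than it is. You might expect partial hard sweeps to swell the soft count, since they retain diversity. In fact, few may be called soft and most linked, even when perfectly centred, probably because they mimic a finished sweep's margins. Partial soft sweeps often pass as neutral, so your ratio could err either way.

Experience varies among labs, so measure these losses under your own population's history. Train a second model that adds both partial types and their linked counterparts, using 2,000 simulations per class and final frequencies of 0.20 to 0.99. Compare held-out confusion matrices. The original classes should suffer little, with roughly three quarters of partial hard sweeps and under half of partial soft sweeps classified correctly. Allow for your own measured rates before quoting a ratio.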